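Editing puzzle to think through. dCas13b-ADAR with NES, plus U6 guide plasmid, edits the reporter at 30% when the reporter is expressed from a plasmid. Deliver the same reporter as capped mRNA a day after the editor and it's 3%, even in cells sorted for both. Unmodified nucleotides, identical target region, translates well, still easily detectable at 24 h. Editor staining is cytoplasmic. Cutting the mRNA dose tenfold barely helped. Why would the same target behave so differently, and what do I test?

My best bet is that editing happens mainly in the nucleus. U6 guides stay largely nuclear even with an NES editor, which can shuttle through despite cytoplasmic staining. Plasmid transcripts pass through that compartment, whereas delivered mRNA doesn't. The dose result argues against saturation.

Test this by co-delivering the mRNA with synthetic, end-protected guide, roughly 10 to 50 nM, into editor-expressing cells. Include U6 guide and non-targeting controls, plus the plasmid reporter. Rescue would point to guide location.

For a plasmid-based fix, try a U1 cassette, which gives capped, exported guides. Start the transcript with adenosine, replace the whole snRNA body (its Sm site drives nuclear re-import) with your guide, and keep the native downstream region and 3′ box. Rescue may be partial, so compare with U6. A Tornado circular guide is another option.

The other contender is mRNA trapped in endosomes, which dilutes your sequencing with unedited copies even when translation looks good. Electroporate the mRNA or sequence the polysome fraction. If editing jumps, that's your explanation.

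Sample at 6 and 24 hours, and DNase-treat the plasmid comparison.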